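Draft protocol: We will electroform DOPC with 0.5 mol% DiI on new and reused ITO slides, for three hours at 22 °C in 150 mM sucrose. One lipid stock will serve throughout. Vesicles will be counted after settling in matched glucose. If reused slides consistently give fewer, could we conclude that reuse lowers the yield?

Comments: Differences between lipid batches are excluded by the shared stock.

A labelled film swollen on the bench does raise the question of whether the label alters its structure. That trouble needs a mixture that can be pushed out of its layered state. DOPE/DOTAP with about 5 mol% dye is one, and it fails without cooling, probably because its bilayers connect. Lightly labelled DOPC, however, is fluid and lamellar at 22 °C and swells well there. A consistent deficit would therefore support your conclusion.

1. Run new and reused slides in pairs at 22 °C, with identical field settings.
2. Repeat on several days with different slides.
3. Allow 30 minutes for settling, and count equal areas blind.
4. Report the paired differences with their uncertainty.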